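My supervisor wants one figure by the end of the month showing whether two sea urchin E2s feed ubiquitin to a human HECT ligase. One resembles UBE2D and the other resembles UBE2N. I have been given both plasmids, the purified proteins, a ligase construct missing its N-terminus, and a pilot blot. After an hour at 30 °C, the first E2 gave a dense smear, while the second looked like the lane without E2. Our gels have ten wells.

It is tempting to tidy up the pilot and call one E2 active and the other inactive. But leaving an E2 out changes two things, its chemistry and its presence. Truncated GST-HUWE1 can be coaxed into smearing by a variant that cannot hold ubiquitin, with nothing in the no-E2 lane. The basis for that warning is narrow, and only a dead E2 will tell me whether it applies to our ligase.

Cloning is slowest, so today I'll order primers to turn each catalytic cysteine into alanine. Serine might still pick up ubiquitin. I'll prepare the mutants exactly like the originals and check their folding.

Then all four proteins go into charging reactions without ligase or partners: 2.5 µM E2, 300 nM E1, 20 µM ubiquitin and 5 mM ATP, with magnesium, at room temperature for ten minutes at most. I'll split the samples and reduce half. A working wild type should gain about 8.5 kDa in the unreduced half only, and the mutants should not shift. That settles loading and nothing further.

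For each E2, the main gel needs a marker, wild type, an equal concentration of mutant, and omissions of E1, E2, ligase and ATP. That makes seven wells, with reduced samples blotted for ubiquitin. If I need room, the mutant stays and an omission goes. I'll also try to borrow a compatible RING ligase for both forms, since it must use the E2's chemistry.

The UBE2N-like protein needs ligase reactions with and without its variant partner, because I can't safely predict the partner's effect. The pilot could have missed monoubiquitination or free chains, so I'll examine the blot down past di-ubiquitin at 17 kDa.

The legend will claim transfer only with a thioester and cysteine-dependent products. If a mutant smears, its wild type remains unresolved. I would then cut the time or concentrations, find full-length ligase, or watch purified, charged E2 discharge onto the ligase without E1.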